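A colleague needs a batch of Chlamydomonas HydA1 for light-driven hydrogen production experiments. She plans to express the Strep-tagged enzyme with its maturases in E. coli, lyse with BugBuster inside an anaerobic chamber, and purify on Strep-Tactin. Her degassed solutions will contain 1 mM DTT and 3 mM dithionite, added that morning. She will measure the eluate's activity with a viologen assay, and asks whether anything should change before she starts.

The plan is sound. The step that deserves a moment's thought is lysis, since a detergent procedure can yield a hydrogenase that purifies and hardly works. That happens when the multisubunit Caldanaerobacter enzyme HydABCD is extracted with B-PER. For that complex, sonication under protective gas in buffer containing DTT and FMN gives around forty times the activity or better. A related complex of uncertain tolerance would call for trying both methods on one divided pellet.

Her enzyme, however, is the single-subunit HydA1, which stays highly active after BugBuster lysis when handled strictly anaerobically with dithionite. She has provided for both conditions. Her 3 mM dithionite and 1 mM DTT are workable on Strep-Tactin, and adding the dithionite on the day is sensible, given accounts of HydA1 declining faster without a fresh supply even when oxygen is excluded.

There is no reason to bring in a sonicator or spend half her cells on a comparison. She should lyse with BugBuster, run the column and assay the eluate as planned.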